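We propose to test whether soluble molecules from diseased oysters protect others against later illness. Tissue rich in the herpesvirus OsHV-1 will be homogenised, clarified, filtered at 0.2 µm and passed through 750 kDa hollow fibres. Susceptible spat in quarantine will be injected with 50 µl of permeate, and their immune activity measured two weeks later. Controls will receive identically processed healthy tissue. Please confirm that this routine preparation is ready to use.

Many reviewers would ask whether any tissue extract stimulates immunity, but the healthy-tissue control covers that. I am more interested in the assumption that greatly reducing a harmful ingredient will greatly reduce harm. Effects often reach their maximum at a small fraction of the available input, and stay there until nearly all of it is gone. Cold detergent tests of membrane proteins behave this way: feeble attachment is enough to prevent extraction, so a much weakened protein looks normal.

For your spat, a small residue of virus may be similarly sufficient. You could lose the treated group and call the soluble molecules toxic, or mistake infection in the survivors for protective priming.

I would not approve the preparation yet. OsHV-1 seems too big for 750 kDa fibres, yet roughly 5% can cross, infectious particles included. That is only a 1.3-log reduction, and the permeate can kill about as many injected oysters as the feed, probably because the dose remains saturating. Substitute 500 kDa, which on the little evidence available is the largest cutoff yielding nonlethal filtrate. Then qualify it by what passes through. Determine genomes per 50 µl by qPCR, and compare survival after permeate, feed and seawater injections. If infection appears, refilter or tighten the cutoff, and repeat the check before treating the main group.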